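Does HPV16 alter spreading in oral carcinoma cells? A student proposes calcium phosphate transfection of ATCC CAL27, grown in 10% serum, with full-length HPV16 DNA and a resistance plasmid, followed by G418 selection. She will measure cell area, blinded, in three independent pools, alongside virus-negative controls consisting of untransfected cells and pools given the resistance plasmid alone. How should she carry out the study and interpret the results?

I first ask what separates the HPV16 pools from their controls besides viral DNA. Against untransfected cells, the list includes precipitate exposure, G418 and a selection bottleneck. The resistance-only pools share all three, so those effects should largely cancel, provided she matches total DNA with empty vector and obtains similar colony numbers.

Could the calcium itself be a problem? It drives differentiation in normal keratinocytes kept in low-calcium medium, which would certainly change their area. But CAL27 is a carcinoma line already growing in serum at millimolar calcium. A brief extra exposure would have to leave an effect lasting through weeks of selection, and do so unequally between transfected groups. That seems unlikely.

I also notice that G418 selects for the resistance plasmid, so some survivors may lack HPV16 expression. Co-precipitated DNAs commonly enter and integrate together, so I expect some dilution of any effect, though hardly its loss. Confirming E6/E7 transcripts in each pool covers this.

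I would therefore go ahead as designed. She should set the G418 dose with a kill curve, pool many colonies per transfection, and replate passage-matched cells sparsely on the same surface without drug. She can then measure isolated cells at fixed times, such as 2 and 24 hours, with the pool as the experimental unit. A consistent difference from resistance-only pools would show that HPV16 alters spread area in CAL27, while untransfected cells reveal the effect of the procedure. No difference, with expression confirmed, would argue against a substantial effect under these conditions.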